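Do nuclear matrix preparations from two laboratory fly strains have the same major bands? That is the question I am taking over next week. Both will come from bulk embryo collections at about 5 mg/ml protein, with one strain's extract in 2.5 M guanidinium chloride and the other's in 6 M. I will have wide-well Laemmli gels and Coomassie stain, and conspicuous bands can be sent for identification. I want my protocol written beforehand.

Most people would start by ethanol-precipitating both extracts, knowing that guanidinium throws dodecyl sulfate out of solution. It does, and an aggregate will appear in my wells. Even so, fly matrix extracts this rich give comparable band patterns and reproducible in-gel identifications at around 3 M. Pelleting and redissolving would add work that my question does not require.

First I must equalize the salt, or lane distortion could pass for a strain difference. For volume V at molarity C, the weaker extract needs V(3 − C)/5 of 8 M stock, so 100 μl gets 10 μl. The stronger needs V(C/3 − 1) of water, so 100 μl gets 100 μl. That leaves about 4.5 and 2.5 mg/ml protein, both ample. I will dilute the richer one with 3 M guanidinium to match.

Next I will combine 100 μl of each with 25 μl of 5× Laemmli buffer, which lowers the guanidinium to about 2.4 M, then boil and load equal volumes. I will hold 80 V until two things have happened: the aggregate has formed, and the dye has entered the stacking gel. Then I will shut off the supply, flush every well, exchange the buffer in the gel compartment, and run to the end before staining.

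I know this as a workable routine, without proof that each step is essential or that it beats cleanup. The likely story is that coated protein gets into the gel early, but it could also be that I discard a good deal and have enough left over.

If I am later asked about amounts, I will check a similar guanidinium-free mixture in spaced lanes: untreated, half load, in 3 M, and ethanol-precipitated from 3 M. After flushing and Coomassie staining, I will use bands that dim at half load to pick the treatment nearest the full untreated lane. For next week's comparison, I am loading directly.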